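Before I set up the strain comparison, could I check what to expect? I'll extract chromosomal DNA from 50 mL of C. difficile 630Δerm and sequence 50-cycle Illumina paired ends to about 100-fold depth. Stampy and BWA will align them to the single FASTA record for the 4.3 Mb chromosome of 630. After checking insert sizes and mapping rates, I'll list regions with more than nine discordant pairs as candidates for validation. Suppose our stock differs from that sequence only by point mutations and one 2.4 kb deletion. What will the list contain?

I start with what makes a pair discordant: unexpected spacing or orientation on the reference. This chromosome is circular, but the aligners treat its FASTA record as linear. Fragments crossing the join will have mates at opposite ends, facing outwards and apparently 4.3 Mb apart. At 100-fold depth with roughly 300 bp inserts, I estimate about 200 such pairs, far above nine, without noticeably affecting mapping rates or insert sizes.

A deletion in unique sequence would give similar support, with inserts apparently 2.4 kb too long. However, the deletion in 630Δerm involves the duplicated erm(B) region. If the flanking repeats exceed the insert length, pairs can align normally to either copy, leaving mainly a drop in depth. Point mutations won't disturb pairing.

So I expect the list to contain a strong false candidate linking the first and last few hundred bases of the record, possibly listed as two regions. The deletion will appear too if fragments bridge unique sequence on both sides, but it may well be missed if it is the erm(B) one. I would realign to a rotated reference to confirm that the end signal moves, and check erm(B) by depth and flanking PCR.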